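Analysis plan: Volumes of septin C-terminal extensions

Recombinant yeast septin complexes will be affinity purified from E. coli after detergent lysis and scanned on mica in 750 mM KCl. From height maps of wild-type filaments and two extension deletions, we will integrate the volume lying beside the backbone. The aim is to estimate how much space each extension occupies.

Subtracting mutant from wild type counts both the extension and its cargo. At least one such complex bears periodic one-sided dots that certain deletions remove and that are probably E. coli lipid.

We will therefore run thin-layer chromatography on chloroform-methanol extracts of equal amounts of dotted and bare constructs, with a buffer blank and phospholipid and detergent standards. A sample spiked before extraction, with lipid not exceeding the dots' estimated total, will check sensitivity. We will report "extension-dependent volume" unless the spike is detected and the constructs show neither substance, in which case we will report probable protein volume.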